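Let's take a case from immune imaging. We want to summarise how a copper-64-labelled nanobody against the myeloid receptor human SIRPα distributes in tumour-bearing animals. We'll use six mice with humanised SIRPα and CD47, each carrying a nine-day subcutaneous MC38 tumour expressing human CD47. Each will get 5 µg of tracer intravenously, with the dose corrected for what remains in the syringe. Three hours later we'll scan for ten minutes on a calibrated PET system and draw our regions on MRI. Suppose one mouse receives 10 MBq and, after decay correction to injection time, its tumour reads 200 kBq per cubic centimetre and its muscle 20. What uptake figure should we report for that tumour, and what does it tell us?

The activity starts in the syringe, and subtracting the residue gives the 10 MBq delivered. Any left at the injection site would lower tissue uptake, but a substantial miss would be visible there on PET. Copper-64 decays by about 15% over three hours, which has already been corrected and must not be corrected again.

From the blood, the roughly 15 kDa nanobody can pass into the kidneys, bind myeloid cells in spleen, liver and elsewhere, or enter the tumour. These destinations all belong to its distribution and require no change to the denominator. Released copper would tend to collect in liver and could contribute some tumour signal, but this should be minor at three hours with a suitable chelator.

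Within the tumour, tracer could be receptor-bound, still in vessels or passively retained. If blood occupies roughly 5% of the tumour, it would need to contain about 4,000 kBq/cm³ to explain the reading, which is implausible after three hours of rapid renal clearance. Leaky vessels and nonspecific sticking could add some background, but such a small protein also washes out readily, making passive retention unlikely to dominate. The relevant receptor is on host myeloid cells, while the tumour's human CD47 is its ligand.

Finally, the scanner converts activity into a regional concentration. Blurring can lower the reading for a tumour only a few millimetres across, even with accurate MRI outlines, so tumour volume should accompany the result.

The figure to report is 200 divided by 10,000 kBq, or 2.0% of injected dose per cubic centimetre, approximately 2.0% per gram. Muscle is 0.2% per cubic centimetre, giving a tumour-to-muscle ratio of 10. This shows clear tumour accumulation, consistent with binding to SIRPα-positive myeloid infiltrates. Establishing the receptor-specific fraction would take a blocking dose, a nonbinding nanobody or wild-type hosts.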